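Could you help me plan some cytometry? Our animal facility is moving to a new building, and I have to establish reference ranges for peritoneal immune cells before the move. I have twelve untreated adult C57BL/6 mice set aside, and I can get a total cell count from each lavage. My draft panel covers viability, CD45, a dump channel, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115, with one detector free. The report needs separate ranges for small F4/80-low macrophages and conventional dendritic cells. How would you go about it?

Give the free detector to intracellular RELMα. Your draft would leave you calling all CD115+ cells macrophages, but those that also carry CD11c include apparent conventional dendritic cells (cDCs). Each one miscalled raises one reference count and lowers the other. CD64 will not separate them, and CD206 does so only partly.

1. Stain the surface panel cold to preserve CD115, with CD3, CD19, Ly6G and Siglec-F in the dump channel.
2. Fix, permeabilize and stain for RELMα. Set its threshold with an identically processed fluorescence-minus-one control.
3. Gate live CD45+ dump-negative singlets. Set aside F4/80-high macrophages and Ly6C+ MHCII− monocytes.
4. Plot CD115 against CD11c for F4/80-low MHCII+ cells. Count CD115− CD11c+ cells as cDCs, including the CD11b− ones. Count CD115+ CD11c− cells as macrophages whatever their RELMα signal.
5. Split the double-positive cells, which is the decisive step. If their count is D and their RELMα+ fraction is p, add pD to the macrophages and (1 − p)D to the cDCs. Measure p in every mouse.
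6. Confirm that monocytes and CD115− cDCs are essentially RELMα-negative and that CD115+ CD11c− cells give a positive signal. If separation is poor, report bounds by assigning all of D to each lineage in turn.
7. Inspect Ly6C among the RELMα− double-positive cells, and treat positive cells as probably maturing monocytes. Report any CD115− CD11c− remainder separately.
8. Express each population as a fraction of live cells and multiply by that lavage's live cell count.

State in the report that the split rests on limited steady-state evidence and that the RELMα− gate may be impure. Inflammation recruits monocytes lacking RELMα, and type 2 cytokines induce it. If either condition arises after the move, revalidate the gates, ideally by testing dependence on CCR2 for monocyte-derived cells or Flt3L for cDCs.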